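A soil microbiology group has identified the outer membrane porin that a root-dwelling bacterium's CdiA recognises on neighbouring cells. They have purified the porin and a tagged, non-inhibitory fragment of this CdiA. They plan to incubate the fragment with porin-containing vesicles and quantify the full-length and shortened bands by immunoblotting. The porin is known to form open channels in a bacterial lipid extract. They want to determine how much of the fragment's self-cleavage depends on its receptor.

A cleaved band reports a chain of events: docking, entry into the bilayer and cutting. As a rough model, the cleaved fraction is F = D × I × C, where each factor is the chance of completing that step after the previous one. Open channels show that the porin is folded, which bears on D. They reveal nothing about I if CdiA inserts itself, and when I is near zero, so is F.

The lipid must therefore be chosen for CdiA. For BamA-binding CdiA, E. coli polar extract supports the receptor's own activity yet permits no detectable cleavage. Saturated C10–C14 phosphatidylcholines do permit it, with DMPC best.

A permissive lipid also allows some entry without docking, which must be measured. Prepare DMPC vesicles with and without porin, incubate each with the fragment for four hours at a steady 25 °C, and calculate F = cleaved/(cleaved + uncleaved). The difference estimates the receptor's contribution. In the BamA system, background is only around a tenth. Transfer to this porin is untested, so next vary headgroup and chain length, always with matched empty vesicles.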